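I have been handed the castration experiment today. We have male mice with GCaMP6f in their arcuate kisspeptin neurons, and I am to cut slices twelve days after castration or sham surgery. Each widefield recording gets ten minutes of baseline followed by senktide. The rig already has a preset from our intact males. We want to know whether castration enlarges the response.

Can I trust that preset? The promoter is constitutive, but castrated tissue could still rest severalfold brighter, even with similar GCaMP protein and no extra events. Senktide could then push it off scale, and I would lose the very enlargement I am looking for.

I will spend the first slices from each group on our top dose, watching for maxed-out pixels. The size of the effect is poorly established, so I need my own check. If one lamp level cannot serve both, I will dim it for castrates until baselines match, leave exposure and gain alone, and write down both measured powers.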